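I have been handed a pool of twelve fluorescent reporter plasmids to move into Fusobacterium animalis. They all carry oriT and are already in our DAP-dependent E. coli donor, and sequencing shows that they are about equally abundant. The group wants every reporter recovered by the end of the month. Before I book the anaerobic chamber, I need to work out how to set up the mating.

I need about 12 × ln(240), or 66, independent transconjugants for a 95% chance of recovering everything. Untreated efficiency is only 10^-8 to 10^-7 per recipient, so I'll grow seven billion recipients or more.

I'll give them 15 minutes in 12% ethanol and wash them before adding donor, hoping for roughly four times the efficiency. My instinct was a 42°C shock, but that may gain me nothing in this species. Evidence for ethanol covers only one strain, so I'll keep untreated portions and compare survival and total colonies.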